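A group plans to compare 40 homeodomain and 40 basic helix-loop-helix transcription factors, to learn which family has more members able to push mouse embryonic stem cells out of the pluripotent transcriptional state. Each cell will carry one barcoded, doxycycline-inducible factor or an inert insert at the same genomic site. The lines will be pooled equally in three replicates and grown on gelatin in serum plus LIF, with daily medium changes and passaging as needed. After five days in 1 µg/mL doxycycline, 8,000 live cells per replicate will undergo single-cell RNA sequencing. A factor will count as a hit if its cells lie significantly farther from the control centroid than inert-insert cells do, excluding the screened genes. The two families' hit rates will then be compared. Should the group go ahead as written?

The shared integration site removes position effects, inert inserts control for doxycycline, and excluding the screened genes stops a transgene from scoring through its own transcript. Coverage also looks adequate at the outset, with about 8,000/81 ≈ 99 cells per line per replicate, assuming one control line.

That coverage holds only if the lines remain similarly abundant. Five days of feeding and passaging on gelatin in serum plus LIF favours cells that keep self-renewing. Cells leaving pluripotency may divide slowly, detach, die or replate poorly. A potent factor could therefore be represented by a few cells that failed to express it, and be scored as inactive. If such losses differ between families, the comparison could reverse, with all three replicates agreeing. This is a risk rather than a known outcome, but the endpoint alone cannot exclude it.

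Distance from the control centroid poses a separate problem. Stress or cell-cycle arrest can move a cell a long way while its pluripotency network remains intact, so a hit need not mean exit.

The medium could also matter, because serum induces Id proteins, which restrain many basic helix-loop-helix factors. That is real biology in the chosen condition, so it limits the conclusion to serum plus LIF without invalidating it.

The group should go ahead with two changes. First, it should sequence an additional sample at about 48 hours, before any passage, and compare each barcode's share and cell state with those at day five. Factors that become depleted without an interpretable phenotype should count as unresolved, and a family difference should be claimed only if it survives counting them either way. Second, a hit should require loss of a predefined pluripotency signature as well as distance.

Depletion of some strong factors is likely. Whether it would be enough to change the winning family is much less certain.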